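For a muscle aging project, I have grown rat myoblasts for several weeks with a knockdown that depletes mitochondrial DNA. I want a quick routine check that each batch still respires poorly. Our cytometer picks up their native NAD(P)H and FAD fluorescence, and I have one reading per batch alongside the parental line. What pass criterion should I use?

Pass batches whose NAD(P)H barely rises after oligomycin, titrated around 10 µM, while parental cells clearly brighten. Compare quiescent and growing cells of both lines after 45–60 minutes with and without glucose.

Requiring a low FAD/(NAD(P)H+FAD) ratio, as acute inhibition would suggest, could reject suitable batches. In activated mouse B cells, lasting mitochondrial DNA defects can leave NAD(P)H near resting levels, elevating the ratio despite reduced respiration. Results elsewhere conflict, and myoblasts may shift in either direction, so validate your criterion against oxygen consumption first.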